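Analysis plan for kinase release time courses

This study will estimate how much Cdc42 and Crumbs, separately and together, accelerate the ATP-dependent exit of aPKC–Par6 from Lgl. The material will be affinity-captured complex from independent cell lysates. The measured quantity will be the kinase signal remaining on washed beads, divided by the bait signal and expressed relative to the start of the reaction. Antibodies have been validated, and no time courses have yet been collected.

Only beads preloaded with 10 µM ADP and 10 mM MgCl2 will enter the primary analysis. Untreated complexes behave as mostly empty, letting ATP bypass the apparently regulated step of ADP departure and release most kinase within minutes. Reactions will run at 16 °C with 100 µM ATP added immediately after the regulators. Initial slopes from 15-minute time courses will be compared with ATP alone. Because occupancy is inferred and may vary, each preparation must show that preloading suppresses ATP-only release and that both wild-type regulators together restore it.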